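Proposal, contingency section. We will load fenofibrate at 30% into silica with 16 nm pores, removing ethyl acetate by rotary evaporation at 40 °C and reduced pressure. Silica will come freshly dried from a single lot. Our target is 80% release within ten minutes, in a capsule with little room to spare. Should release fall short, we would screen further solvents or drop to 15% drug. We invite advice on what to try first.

Review. Damp or variable silica is the first suspect most readers would name, but one freshly dried lot takes care of that.

Both fallbacks retain the same condition, which is that the mixture stays cool throughout the time its solute is supposed to be moving into pores. Solubility is generally lower in the cold, so saturation arrives with more liquid still in the flask. Crystallization then probably gets ahead of adsorption.

Here the fenofibrate that crystallized would slow the release, and the authors would be tempted to blame the solvent or an overfilled carrier. They could spend weeks on a screen, or double the powder in each capsule, when these pores can accommodate 30%.

The first contingency should be a higher evaporation temperature, which can matter more than solvent choice, and I would make it the main method. Keep the ethyl acetate and the loading. Evaporate at 77 °C and atmospheric pressure, with the apparatus vented, until no liquid can be seen. Then dry below 10 mbar for 30 minutes and measure residual solvent. Expect a release curve roughly 20 percentage points above that of the cool preparation. Examine fresh and stored powder by diffraction as well as calorimetry, which can miss traces of crystals. Only if the hot batch disappoints should the loading move down towards 20%.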